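Adapting streptococci to a defined medium is intended to give clean growth curves. It can instead enrich mutants with altered control of fatty acid synthesis, possibly because the medium supplies no fatty acids. Growing the starter in rich broth and switching late limits their opportunity.

Repressing a bacterial food-processing gene from inoculation is intended to maximize its effect. Yet waiting until growth is established can work better, possibly because an early start favours weakly repressed cells. Although no mutation need be involved, both cases suggest that multiplying under a handicap rewards those least affected.

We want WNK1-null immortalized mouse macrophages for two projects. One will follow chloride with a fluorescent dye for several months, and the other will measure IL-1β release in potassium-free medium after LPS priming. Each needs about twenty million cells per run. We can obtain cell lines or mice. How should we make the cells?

Both projects require extensive multiplication, which will favour cells escaping any costly alteration made beforehand.

- **The handicap:** WNK1 loss matches the poor medium or repressed gene. It promotes NLRP3 activation, probably causing pyroptosis.
- **The winners:** Wild-type and heterozygous cells match the mutants or weakly repressed bacteria.
- **The consequence:** Weeks of cloning from an ordinary line are likely to produce no nulls.

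Stable Wnk1 knockout appears to be selected against when these cells have an intact inflammasome, so either remove that pressure or postpone it.

For chloride, edit a line lacking NLRP3, ASC or caspase-1. Screen 30–40 clones by sequencing and immunoblotting, expecting about one in five to be null.

For IL-1β, the pathway must stay. Expand immortalized floxed Wnk1 CreERT2 macrophages first, then give 4-hydroxytamoxifen for 48 hours at a dose established by immunoblot. Assay promptly with treated controls, without cloning.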